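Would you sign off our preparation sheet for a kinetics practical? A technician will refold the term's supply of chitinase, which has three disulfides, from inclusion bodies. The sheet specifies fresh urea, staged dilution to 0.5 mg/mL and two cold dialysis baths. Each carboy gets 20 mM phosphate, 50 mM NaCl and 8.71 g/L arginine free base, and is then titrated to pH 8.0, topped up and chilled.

Your sheet makes the finished mixture conform to a number. But a recipe's number sometimes describes only the starting solution, while success depends on where later additions take it. A careful worker can then correct away the useful condition.

That much free base carries dilute phosphate to about pH 10–10.5. Your technician will dutifully bring it down, and may leave the class with mostly aggregated enzyme. At least one chitinase behaves this way, although the mechanism is unsettled.

I'd sign after a revision and a small trial. Write: "Adjust phosphate and NaCl to pH 8.0. Then add arginine free base. Record the pH when cold. Do not titrate, as the rise may help prevent aggregation." Have the technician compare one small bag in this buffer with bags in portions titrated to 9 and 8. Measure total activity at the class's assay pH, and put the best condition on the sheet before the term's supply is used.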